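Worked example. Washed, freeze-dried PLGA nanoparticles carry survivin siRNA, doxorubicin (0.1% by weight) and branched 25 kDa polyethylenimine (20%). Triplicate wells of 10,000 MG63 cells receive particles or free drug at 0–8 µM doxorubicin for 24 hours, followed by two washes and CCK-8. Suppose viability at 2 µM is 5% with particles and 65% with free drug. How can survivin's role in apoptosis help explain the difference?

Survivin restrains apoptosis, so I can see how silencing it might sensitize cells to doxorubicin. But the wells are matched only for doxorubicin, and I need to know what else the particles bring.

At 2 µM, doxorubicin is about 1.1 µg/mL. With 0.1% loading, that requires 1.1 mg/mL of particles, carrying about 220 µg/mL of polyethylenimine. Free branched 25 kDa polyethylenimine typically kills cells at roughly 10–30 µg/mL by damaging membranes and mitochondria. Binding to PLGA and siRNA will mask some charge, but only about a tenth needs to be accessible to reach that range. Washing the particles leaves the bound polymer, and washing the cells cannot undo 24 hours of injury. The free-drug wells receive none, so this effect doesn't cancel.

I therefore wouldn't use survivin to explain 5% versus 65%. Carrier toxicity is the likeliest cause, and CCK-8 cannot distinguish it from apoptosis following knockdown. I would test doxorubicin-free particles with scrambled siRNA at the same mass, expecting them to kill most cells too. Then I would raise drug loading or reduce polyethylenimine until the carrier is tolerated, and compare survivin and scrambled siRNA in doxorubicin particles, measuring survivin protein and caspase activation.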